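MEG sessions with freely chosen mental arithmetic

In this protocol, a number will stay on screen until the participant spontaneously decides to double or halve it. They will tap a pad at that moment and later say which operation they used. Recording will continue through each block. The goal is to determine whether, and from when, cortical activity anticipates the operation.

1. Keep the unsegmented data. Tap-locked epochs alone cannot show anticipation, because action alignment creates an early accuracy rise even in a slow random walk with no predictive content. How far this carries over to brains is uncertain, and real rises could include true accumulation.
2. Define windows at a fixed spacing, each using only samples before its endpoint. This mimics an observer who doesn't know when the tap will come.
3. Decode the next operation on held-out blocks, and compare with a no-signal baseline and the tap-locked curve. Above all, never choose or group windows by time to tap, since that brings alignment back.
4. Next, simulate a null with fitted dynamics and an independent gate that permits actions, and align it like the data. Shuffling labels is no substitute, because it also erases the separation caused by alignment. A matching simulation does not rule out prediction, as it could reproduce a predictive rise too.
5. Report prediction when step 3 beats baseline. When only tap-locked decoding succeeds, report that the operations are classifiable and assign no time to the decision.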